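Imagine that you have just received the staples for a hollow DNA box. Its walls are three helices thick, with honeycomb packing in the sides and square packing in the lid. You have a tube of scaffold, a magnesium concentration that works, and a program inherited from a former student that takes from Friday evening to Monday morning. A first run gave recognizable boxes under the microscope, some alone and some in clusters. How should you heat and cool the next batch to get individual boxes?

Most of us feel that extra time can do no harm. Yet a multilayer object may complete its folding in one to four hours, over a narrow span of temperature. For the rest of the weekend, finished boxes sit warm together, which is the likely source of those clusters.

You cannot read that span from the design's complexity. Some structures fold above 60 °C and others in the fifties, so we watch. Set a fluorometer to illuminate and detect at the same wavelength, near 350 nm. Denature the mixture at 67 °C and lower it one degree every half hour. As staples add mass to the scaffold, scattering climbs, perhaps to double or more. Avoid heating curves, which read too high, and rapid cooling, which reads too low.

Now keep only the degrees where the signal rose strongly. Give quick steps 10–30 minutes and sluggish ones an hour. Precede them with 15 minutes at 67 °C, and afterwards go straight to 4 °C.

Some designs may need longer, and scattering also counts clumps, so confirm by gel and microscopy.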